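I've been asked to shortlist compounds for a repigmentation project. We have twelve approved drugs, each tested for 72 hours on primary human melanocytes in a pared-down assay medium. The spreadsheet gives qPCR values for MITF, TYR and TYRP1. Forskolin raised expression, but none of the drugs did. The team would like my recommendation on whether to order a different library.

A quick verdict of "twelve inactive drugs" would lump true negatives together with drugs that amplify keratinocyte signals. There were no keratinocytes in these dishes. Forskolin activates adenylyl cyclase directly, so its success doesn't settle the matter.

In B16F10 cells, the way around this is to add a little αMSH, about 0.2 nM, that has no effect on its own. Support is slight even in that mouse line, so I can't assume either the dose or the benefit carries over.

I'll first check that our donor's cells respond to αMSH and that no medium supplement already stimulates them. Then I'll titrate to the highest concentration that leaves transcripts, tyrosinase and melanin unchanged. Each drug goes on with and without that dose, beside vehicle, low hormone alone and a positive control.

At 72 hours I'll calculate 2^(−ΔΔCt) for each combination relative to low hormone alone, and test the drug-by-hormone interaction on ΔCt. Hits will need enzyme and melanin confirmation, and perhaps keratinocyte co-culture. None of that proves efficacy in patients, but the new library can wait.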